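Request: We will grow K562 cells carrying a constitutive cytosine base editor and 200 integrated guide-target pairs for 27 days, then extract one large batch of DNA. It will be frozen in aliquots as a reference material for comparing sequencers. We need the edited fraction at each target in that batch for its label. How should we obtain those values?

Reply: This involves lengthy growth with a possibly costly protein, during which cells that escape the cost can displace the others. Cultures can change quickly, as when sugar-deficient hamster lines are overrun by sugar-producing cells whose source nobody knows.

In your system, editing can decline and replicate cultures diverge after about three weeks, possibly because the editor is toxic. Anyone estimating guide efficiency should therefore confirm a stable period around days 10–17 and pool it.

Your label, however, describes the DNA in the tube. Any overgrowth will have finished at extraction, and its result is part of the composition you want to report. Harvest on day 27 as planned, mix the DNA well, and send us aliquots for amplicon sequencing. We will report edited reads divided by total reads for each target.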